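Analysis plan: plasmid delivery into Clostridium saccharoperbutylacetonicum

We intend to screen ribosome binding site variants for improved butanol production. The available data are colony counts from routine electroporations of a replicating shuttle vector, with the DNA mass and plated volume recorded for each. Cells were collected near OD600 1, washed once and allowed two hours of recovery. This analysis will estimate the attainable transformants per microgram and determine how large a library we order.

An estimate from the existing counts could mistake a limit of the preparation for a limit of the organism. In C. acetobutylicum, a procedure centered on much earlier harvest can yield around a thousand times more. Support is limited, experience across laboratories is mixed, and the contribution of each change is unknown, so we will check it in our species.

Harvest density is the primary variable. We will compare OD600 0.2–0.25, 0.5 and 1.0 at equal final cell concentration and recovery time, because division during longer recovery can inflate counts. The earliest harvest will proceed as follows.

1. Grow overnight serial dilutions anaerobically in 2×YTG at the strain's usual temperature. Inoculate 310 mL with 10 mL of one that is still growing vigorously.
2. Stop at OD600 0.2–0.25. The roughly fivefold larger culture compensates for the low density.
3. Spin in six tubes at 5,000 × g for 10 minutes at 4°C.
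4. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the final spin.
5. Resuspend in 1.6 mL altogether, add DMSO to 10% and use immediately.
6. Chill 590 µL with at least 10 µg of plasmid, methylated as this host requires, for two minutes in a cold 4 mm cuvette. Start with 2.0 kV, 25 µF and infinite resistance.
7. Add 1 mL of warm medium, transfer into 9 mL more and allow four hours of recovery.
8. Pellet at room temperature, resuspend in 0.5 mL and spread tenfold dilutions on selective agar.

We will calculate efficiency as colonies ÷ (µg DNA × fraction of the whole transformation plated). Values near 10³ or below will prompt a review of harvest density and methylation. Library size will follow from the best reproducible condition, allowing for sibling colonies.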